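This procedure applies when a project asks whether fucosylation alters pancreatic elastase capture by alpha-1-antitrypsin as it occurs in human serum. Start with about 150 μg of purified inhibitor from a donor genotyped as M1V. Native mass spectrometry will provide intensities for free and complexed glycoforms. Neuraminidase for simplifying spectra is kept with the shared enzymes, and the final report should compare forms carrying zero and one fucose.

1. Reserve 50 μg untreated. This matters most, because neuraminidase erases monofucosylated M1V's higher elastase complex ratio even though fucose stays attached.
2. Digest 50 μg with 1 unit of neuraminidase in 100 mM sodium citrate, pH 5.5, overnight at 37°C. Incubate the remainder likewise without enzyme, to test the incubation itself.
3. Exchange each into 200 mM ammonium acetate and add equal substoichiometric elastase doses, so that the mixtures are comparable.
4. Match glycoforms differing only by one fucose (146 Da). Assign carefully, since two fucoses nearly equal one sialic acid in mass.
5. Divide complex by free intensity to cancel abundance. Calculate F as the monofucosylated ratio over the non-fucosylated ratio, and repeat independently to estimate scatter.
6. If F shifts without enzyme, the incubation contributes, so try milder conditions. A shift only with enzyme cannot separate overall charge loss from a possible lost contact between glycan and reactive center loop.
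7. Accept digested material as a substitute only if all three values agree, with scatter below any effect of interest. Otherwise, report native binding from the untreated aliquot.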